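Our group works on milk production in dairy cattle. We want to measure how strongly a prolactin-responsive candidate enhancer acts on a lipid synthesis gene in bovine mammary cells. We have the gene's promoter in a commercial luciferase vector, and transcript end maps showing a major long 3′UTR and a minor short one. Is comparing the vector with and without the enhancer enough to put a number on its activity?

That comparison will estimate transcription, but it could miss another contribution. Your vector probably ends in the SV40 polyadenylation site, where cleavage is nearly complete. If the enhancer makes more finished mRNA by helping cleavage at a weak site, SV40 leaves it nothing to improve.

Use your maps to clone roughly 100 base pairs around the bovine proximal site, including the processing elements on both sides. Substitute this for the entire SV40 site in both plasmids, retaining the bovine promoter. Transfect the four plasmids in equal molar amounts with a normalization control.

Give three numbers: the enhancer's fold effect with SV40, its fold effect with the bovine site, and the latter divided by the former. These estimate transcription, net output and processing. A high quotient caused only by falling SV40 signal is no gain in output.

The mechanism rests on little evidence, so do not assume it holds in cattle. Look for less RNA continuing past the bovine site. Then disrupt the genomic enhancer and quantify long and total transcripts with and without prolactin, since totals can conceal an isoform switch.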